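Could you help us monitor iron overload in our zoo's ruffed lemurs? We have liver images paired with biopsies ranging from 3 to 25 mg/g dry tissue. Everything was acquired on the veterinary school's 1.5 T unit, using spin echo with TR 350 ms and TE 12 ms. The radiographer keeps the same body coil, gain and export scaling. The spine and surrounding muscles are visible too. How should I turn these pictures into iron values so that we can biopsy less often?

I would build your curve directly on liver brightness. You may be advised to divide by spinal muscle to correct for scanner scaling, but your radiographer already holds that steady. At your short TR, with iron below roughly 34 mg/g, muscle is likely to contribute more noise than correction. Its modest advantage belongs to long repetition times, around 1200 ms.

Choose a central slice and outline about 10 × 10 mm of even liver tissue, avoiding vessels and artifacts. Call the average intensity S. Use Passing–Bablok regression to obtain ln(biopsy iron) = a + b × S, then report exp(a + b × S) for later visits.

This advice rests on sparse animal evidence and needs validating in lemurs, particularly any with fibrosis. Build a second curve from liver/muscle, withhold each lemur in turn, and see which predicts its biopsies with smaller percentage errors. Adopt the ratio only if it wins.

Please also arrange regular phantom scans. If the school changes the machine, coil, gain or scaling, your curve will no longer apply, and you will need a reference or relaxometry.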